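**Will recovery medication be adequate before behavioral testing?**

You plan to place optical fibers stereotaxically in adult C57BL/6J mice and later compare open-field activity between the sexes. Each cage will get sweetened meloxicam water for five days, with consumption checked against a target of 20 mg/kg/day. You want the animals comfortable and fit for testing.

**Problem:** Despite correct intake, late-day plasma levels fall short of the estimated therapeutic range. This course also causes gut inflammation in healthy mice and severe illness in some, mainly females, which could distort your comparison.

**Fix:** Avoid both meloxicam water and repeated injections. One 5 mg/kg subcutaneous dose maintains levels for six hours at most, and relief needs confirming. For several days, test carprofen water, whose steadier levels don't guarantee better analgesia. Check morning and evening plasma after day one, daily weight, pain signs and gut tissue. Start the behavioral cohort once those are acceptable.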